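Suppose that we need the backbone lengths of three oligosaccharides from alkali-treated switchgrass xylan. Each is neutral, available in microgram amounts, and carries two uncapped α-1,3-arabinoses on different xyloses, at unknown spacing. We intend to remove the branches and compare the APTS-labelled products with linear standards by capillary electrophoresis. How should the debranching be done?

It is tempting to pick one enzyme by the linkage that it cleaves, although that linkage may occur here in several surroundings. A reagent proven on one form of its target can fail on a close relative, because binding involves more than the feature named on the label. Microscopists find that SiR-actin, a good actin stain in eukaryotes, scarcely labels Lokiarchaeum, probably because the archaeon's actin differs.

For us, the awkward relative would be a fragment with its two branches side by side. If they survived digestion, we would overestimate the backbone. Xylotetraose with two adjacent arabinoses runs at about 4.5 glucose units on a dextran scale, easily confused with xylopentaose at 4.3, whereas bare xylotetraose runs at 3.2.

Which enzyme copes must be learned by experiment. GH62 can fail, even in excess over a whole day, when a neighbouring xylose carries arabinose or methylglucuronic acid, while GH51 removes such arabinose. The evidence is limited and laboratories disagree, so try your own preparations on known isolated and adjacent substitutions.

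Next divide each unknown into undigested, GH62 and GH51 aliquots. A shift with GH51 alone suggests adjacent branches. Assign a length only when the peak has moved from its undigested position and matches a linear standard.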